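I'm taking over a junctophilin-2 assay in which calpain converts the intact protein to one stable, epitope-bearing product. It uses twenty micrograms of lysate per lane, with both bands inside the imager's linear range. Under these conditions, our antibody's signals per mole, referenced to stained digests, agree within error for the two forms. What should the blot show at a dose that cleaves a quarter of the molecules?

Saturation is the obvious worry, but both bands will be within the linear range.

Less obviously, I'm translating between proportions of molecules and proportions of signal across two different species. That goes wrong when an antibody detects one more efficiently, as it can even on a denaturing blot with the whole epitope present in both. A poorly detected junctophilin-2 product would then supply much less than its quarter, and a favoured one much more.

Such distortion requires unequal responses. Ours match, judged against a measurement that uses no antibody, for these very forms under these conditions. Dividing both bands by the same factor would change nothing.

I expect about 25% of the summed signal in the product, with the intact band roughly three times as strong. I'll use the ordinary, uncorrected band fractions.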